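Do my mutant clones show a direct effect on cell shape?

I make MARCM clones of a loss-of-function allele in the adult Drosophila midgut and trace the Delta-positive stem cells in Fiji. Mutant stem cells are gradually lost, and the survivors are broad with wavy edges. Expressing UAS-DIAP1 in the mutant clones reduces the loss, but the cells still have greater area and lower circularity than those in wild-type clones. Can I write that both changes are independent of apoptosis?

Make wild-type clones expressing DIAP1 before you write that, matching fly age and time since induction. DIAP1 can enlarge intestinal stem cells by itself, and bigger cells tend to have wavier edges whatever their genotype. Your transgene could therefore produce both observations.

Start with the four area distributions. Only enlargement beyond the DIAP1-only clones supports an apoptosis-independent size effect. If the two DIAP1 groups look alike, the question stays open.

Next, plot circularity (4π × area/perimeter²) against area, checking aspect ratio because elongation also lowers circularity. If there is a trend, select an area window in which all genotypes have similarly sized cells. Compare gut medians within it using Mann–Whitney tests, try other windows, and report cell counts and unrestricted results too.

Apoptosis is probably not the main cause if size-matched mutant cells are about equally wavy with and without DIAP1, and wavier than DIAP1-only cells. Other death pathways remain possible. Evidence for the enlargement is limited, so your new clones will also tell you whether it occurs in this design.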